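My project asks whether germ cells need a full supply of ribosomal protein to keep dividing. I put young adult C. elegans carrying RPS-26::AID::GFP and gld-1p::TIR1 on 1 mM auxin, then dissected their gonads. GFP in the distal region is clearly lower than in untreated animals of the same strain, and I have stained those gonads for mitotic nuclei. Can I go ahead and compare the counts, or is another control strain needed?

Go ahead with the counts. The gld-1p driver is a poor choice when the goal is less RPS-26 in hatchlings, whose levels can stay normal despite high maternal doses. You are scoring the distal germline itself, where this driver acts and where you have confirmed depletion, so keep it. Count mitotic nuclei blind, divide by the total nuclei in the progenitor zone, and compare treated and untreated animals across independent experiments. As usual, include the driver strain without the degron tag, with and without auxin, to check for effects of auxin itself.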